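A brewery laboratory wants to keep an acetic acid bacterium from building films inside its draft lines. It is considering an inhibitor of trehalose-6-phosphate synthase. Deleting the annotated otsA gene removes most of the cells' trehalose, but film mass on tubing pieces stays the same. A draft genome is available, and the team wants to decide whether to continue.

**1. Does the deletion rule out the target?**

No. It shows that this copy feeds the trehalose pool. Another could contribute little trehalose and still control the film. Acinetobacter baumannii illustrates the possibility: its polyphosphate level depends mainly on one PPK1, and its biofilm on the other.

**2. What should the team do first?**

They should complete the genome and search by protein similarity for additional synthases and other routes to trehalose. They should then disrupt each candidate and measure trehalose and film separately in passage-matched cultures. Mutants with normal trehalose must stay in the panel. If every single mutant forms a film, combined mutants are needed.

**3. What would justify continuing?**

Using an inhibitor verified on each isoform, fit film = genotype + treatment + genotype × treatment, with Tukey comparisons. The relevant mutant should resemble the treated parent, show no further loss despite room to fall, and recover when complemented. Findings elsewhere are mixed and may not carry over to trehalose, so these checks must decide the matter for this organism.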